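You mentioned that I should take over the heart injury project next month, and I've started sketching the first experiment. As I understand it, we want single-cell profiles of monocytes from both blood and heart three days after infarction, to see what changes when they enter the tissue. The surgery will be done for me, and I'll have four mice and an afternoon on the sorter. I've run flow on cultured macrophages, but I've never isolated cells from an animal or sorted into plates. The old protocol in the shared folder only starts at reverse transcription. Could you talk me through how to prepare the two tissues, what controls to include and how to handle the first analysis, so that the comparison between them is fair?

Take both tissues from each mouse and process them side by side. The main trap is that heart digestion induces stress genes that mimic tissue entry, so practise on spare tissue first.

- Collect terminal blood into EDTA, lyse the red cells and keep it cold. Perfuse the heart with 20 ml cold PBS.
- Mince the infarct and border zone, digest in collagenase I (450 U/ml) and DNase I (60 U/ml) for about 30 minutes at 37°C, then filter and wash cold.
- Block Fc receptors and index sort live CD45+ CD11b+ Ly6G-negative singlets, recording Ly6C, CCR2, CD64 and MHCII to distinguish monocytes from macrophages. Try Ter119 exclusion when practising, since red cells that survive lysis can accompany sorted singlets.
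- Sort one plate's worth per tissue per mouse, mixing tissues on each plate. Use lysis buffer with RNase inhibitor that suits your protocol, then spin and freeze immediately.

Mock-digest half of each blood sample to reveal processing effects. Include single stains, fluorescence-minus-one controls, empty wells and ten-cell wells. If your licence allows, inject anti-CD45 in a separate colour intravenously three minutes before culling to mark cells still inside vessels.

For analysis, filter poor cells by tissue, then compare Ly6C-high monocytes using counts summed per mouse and tissue in a paired edgeR model. Treat genes that also change in mock-digested blood cautiously. Score haemoglobin transcripts per well too, since many blood wells may carry them, mimicking a tissue difference. Keep otherwise good monocytes, exclude globin genes before normalising, and check that your main results hold in globin-free wells.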